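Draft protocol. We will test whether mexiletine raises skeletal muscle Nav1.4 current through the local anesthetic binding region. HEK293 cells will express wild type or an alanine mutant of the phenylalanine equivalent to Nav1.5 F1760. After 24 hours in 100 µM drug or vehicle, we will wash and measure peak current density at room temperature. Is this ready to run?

Comments. The mutant comes from work on immediate block, but the question concerns a slow gain in current. A drug can need different contacts for different effects, probably because it meets its target in different conformations. If that holds here, your mutant could respond normally, and you would wrongly dismiss the whole region.

In Nav1.5, mexiletine's enhancement survives F1760A but disappears with Y1767A. For Nav1.4 this is only a suspicion, so revise the plan to test it.

1. Make the equivalent of Y1767A first, keeping the phenylalanine mutant for comparison.
2. Split every transfection between drug and vehicle, and confirm that wild-type current rises.
3. Check that each construct is fully available at your holding potential.
4. Compare drug-to-vehicle ratios between constructs. If the pattern carries over, only the tyrosine mutant should stay near one.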